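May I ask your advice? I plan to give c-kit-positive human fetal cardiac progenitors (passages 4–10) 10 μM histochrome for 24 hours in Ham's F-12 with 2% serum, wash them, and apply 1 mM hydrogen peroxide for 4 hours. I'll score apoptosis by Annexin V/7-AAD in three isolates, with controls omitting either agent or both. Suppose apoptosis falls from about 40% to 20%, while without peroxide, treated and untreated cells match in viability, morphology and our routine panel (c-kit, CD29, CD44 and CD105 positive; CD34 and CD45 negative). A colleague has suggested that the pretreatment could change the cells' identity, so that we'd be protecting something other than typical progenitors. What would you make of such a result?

I'll follow the histochrome first. During the 24 hours, some oxidizes in the medium, some binds serum protein and some enters the cells. Washing removes most of what is outside. Could the remainder simply destroy the peroxide in the dish? Even the original 10 µM is a hundredth of the peroxide concentration, and the wash leaves far less, so bulk neutralization is implausible. Drug retained in cells could bind iron or intercept radicals, but that would be real protection. Pyruvate in F-12 will consume some peroxide, although it does so equally in both groups.

Next I follow the cells. For your colleague's explanation to halve apoptosis, about half the population would have to become fully resistant through a change of identity, or most of it partly so, within one day. It would also have to do so without altering morphology or any of six markers. CD29, CD44 and CD105 are broad mesenchymal markers, and surface proteins can outlast a transcriptional change, so the panel cannot exclude subtle shifts. Still, differentiation generally takes days to weeks, c-kit is retained, and unchanged viability argues against selecting a hardy subset. Switching on antioxidant defences would not make them a different cell type.

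Finally, the cells have to reach the cytometer. Dying ones detach and can be discarded with the medium, so I'd pool floating and attached cells. There is no particular reason for such losses to favour the treated group, and your histochrome-only control would reveal any appreciable interference from the pigment.

I would take the result at face value: histochrome pretreatment roughly halves acute peroxide-induced apoptosis in these progenitors, with no detectable change in their routine phenotype. An identity change is an unlikely explanation and needn't hold up that conclusion. I'd add differentiation assays only if you want to claim that their developmental potential is preserved too.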